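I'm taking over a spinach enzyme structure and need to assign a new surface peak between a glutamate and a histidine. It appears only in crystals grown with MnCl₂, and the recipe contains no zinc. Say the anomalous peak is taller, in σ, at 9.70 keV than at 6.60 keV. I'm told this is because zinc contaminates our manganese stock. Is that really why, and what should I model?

That explanation is possible, but it isn't settled. Zinc might come from the salt or travel with the protein, yet my maps don't even establish that it is at the site. Manganese also scatters at 9.70 keV, and heights in σ depend on each dataset's noise, so I could be looking at mostly manganese. Nor would confirming manganese rule out a mixture.

I need to see whether the signal jumps across each element's edge. I'll start with a fluorescence spectrum at about 12 keV. Without zinc in it, I can confirm manganese as usual. With zinc, I'll scan the edges and collect from one crystal at about 9.60 and 9.70 keV, then 6.50 and 6.60 keV. Any other metal in the spectrum gets its own pair. My anomalous difference maps will share phases and resolution, and I'll try well-ordered sulfur peaks first for a common scale.

If just one edge gives a jump, I'll model that metal. If several do, I'll report a mixed site without attributing it to the stock bottle.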